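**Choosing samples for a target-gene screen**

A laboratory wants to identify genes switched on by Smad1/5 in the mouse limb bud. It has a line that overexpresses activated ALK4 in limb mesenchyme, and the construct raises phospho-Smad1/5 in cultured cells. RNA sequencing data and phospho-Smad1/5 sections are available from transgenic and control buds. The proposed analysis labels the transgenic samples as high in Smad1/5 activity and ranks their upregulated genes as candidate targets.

Establish the direction of the signaling change before ranking any genes. Limb buds already have substantial BMP signaling, which uses some of the same type II receptors as ALK4. Excess ALK4 may divert those partners and remove more phospho-Smad1/5 than it creates. Unstimulated cultures cannot reveal that loss. If it occurs, true targets will tend to go down, and the proposed ranking will put them last.

Begin with sections from the stage that was sequenced. Within the transgene's domain, compare normally bright regions with controls to assess lost endogenous signal, and normally dim regions to assess direct output. Use tissue outside the domain to verify the staining. Label samples by their measured net change, and analyze regions separately if they move in opposite directions.

Where signal falls, co-express the shared type II receptor and include a partner-only group. Recovery is consistent with sequestration, although stronger ALK4 activity could also explain it. Favor genes that fall and recover with phospho-Smad1/5. Because ALK4 also activates Smad2/3, check those candidates against BMP receptor knockdown.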